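Handout: Selecting candidates

Three scans at an intensity of 100 or more: that is what a common metabolomics program requires before keeping a signal. On certain mass spectrometers, a compound's main ion clears this easily while its weaker relatives do not. Without them, the software cannot assign the compound's mass.

A search for DNA carried along by mobile elements may similarly require 30 bases and a unique genomic match. Real carried segments can be much shorter, or occur in several places, so they go uncounted. Both requirements suit prominent examples and consistently shut out a less obvious kind.

Exercise.

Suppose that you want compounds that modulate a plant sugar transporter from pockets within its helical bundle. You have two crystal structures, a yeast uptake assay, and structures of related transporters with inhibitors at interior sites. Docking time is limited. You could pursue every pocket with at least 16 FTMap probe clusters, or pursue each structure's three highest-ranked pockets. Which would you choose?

Solution.

The first option sets an absolute minimum, like the 100 intensity units or the 30 bases. The large sugar cavity may pass, as a main ion does, while useful side pockets disappear. You could wrongly decide that only the sugar site is worth targeting.

Prefer ranking, subject to a check. The 16-cluster standard from soluble proteins is known to fail for GPCR allosteric pockets, which bind potent ligands at 7 to 13 clusters, probably partly because cavities share a limited supply of probes. Transporters may behave likewise. Merely lowering the minimum, as the metabolite analyst can, has no validation here. Combine hot spots within about 5 Å in one cavity, keep FTMap's top three, and add FTSite's top three. Try this first on the related transporters with their inhibitors deleted. It should recover those sites, and if it doesn't, widen the rank limit before docking.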